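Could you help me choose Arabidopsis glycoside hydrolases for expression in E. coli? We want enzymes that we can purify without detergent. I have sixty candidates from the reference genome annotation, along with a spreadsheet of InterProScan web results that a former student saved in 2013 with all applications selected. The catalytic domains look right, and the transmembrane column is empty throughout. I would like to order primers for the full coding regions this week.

Hold the order until you have new helix predictions. Most Arabidopsis reference proteins have identical UniProt entries, wherever you downloaded them. For such queries, the web service of that period could leave out transmembrane results without warning, reportedly for licensing reasons. Selecting all applications did not guarantee that they ran, so that empty column could conceal anchored enzymes.

1. Put all sixty original sequences through TMHMM itself. This is the step that matters most. Run SignalP too, since its absence from the spreadsheet is equally suspect.
2. Keep the domain assignments, which this problem is not known to affect.
3. Compare both ends of each gene model with transcripts and homologs, because a truncated model can also lack its anchor.
4. Look at where each helix falls. One near the N terminus could be a cleaved signal peptide, so consult SignalP before setting construct boundaries.
5. Shortlist the complete proteins in which the new run finds no anchor.

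Nobody has a measured failure rate for the old service that I could give you, but comparing the new predictions with your spreadsheet will show whether it missed anything.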